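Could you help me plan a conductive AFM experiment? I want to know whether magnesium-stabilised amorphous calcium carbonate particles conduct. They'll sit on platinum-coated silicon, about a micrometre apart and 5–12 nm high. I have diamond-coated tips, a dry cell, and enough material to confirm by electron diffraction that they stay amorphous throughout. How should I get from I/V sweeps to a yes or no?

Most people would fear crystallisation, but your diffraction checks cover that. I'm more interested in how little distance the specimen puts between your contacts. When contacts are that close, detecting a current doesn't tell you that the thing between them carried it. A tip 5–12 nm above platinum could give convincing slopes on an insulating particle, and you would get a false yes.

Although tunnelling spans just a nanometre or two, leakage can mimic conduction out to about 20 nm. Its mechanism hasn't been established, and experience varies between labs, with some finding much shorter limits. Measure yours.

Put vaterite and gold particles on the same substrate, covering your heights and extending past 20 nm. Vacuum-dry everything overnight and keep the tip type and settings constant. Take about 100 sweeps on bare platinum to find the highest conductance you can measure. For each particle sweep, record the tip's contact height above the substrate, since diameter can overstate the gap, and plot the slope near zero bias against it.

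Your cutoff is where vaterite reaches the noise while gold remains high. Interpret only particles above it. If none qualifies, report the result as undecided and test thicker, continuous pieces, whose conduction would support, but not prove, conduction in single particles.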